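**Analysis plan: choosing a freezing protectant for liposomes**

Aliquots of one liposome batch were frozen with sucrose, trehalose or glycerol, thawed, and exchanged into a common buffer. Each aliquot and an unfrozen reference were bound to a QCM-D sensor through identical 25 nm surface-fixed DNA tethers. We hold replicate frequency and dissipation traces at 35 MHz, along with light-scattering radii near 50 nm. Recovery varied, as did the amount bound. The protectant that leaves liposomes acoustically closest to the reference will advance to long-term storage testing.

**Decision metric.** Selection will rest on the prefactor a in ΔD = a|Δf|^0.85. For tethered liposomes, |Δf| tracks coverage while hydrodynamic interactions make dissipation grow more slowly. Halving the amount bound therefore raises ΔD/|Δf| by about 10%, which could make simple dilution look like freezing damage. Linear extrapolation, although suitable for directly adsorbed particles, retains most of this bias because the ratio has no reachable zero-coverage limit.

**Estimation.** Identically normalized traces will be zeroed just before capture and binned over the binding phase, excluding points near noise or drift. We will inspect free log–log slopes, then fix β at 0.85 unless another shared value is supported. For each run, ln a is the average of ln ΔD − β ln |Δf|.

**Validation.** ΔD/|Δf|^β must be level, and a must hold over a common window. If exponents disagree, ΔD at matched |Δf| will replace it.

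**Selection.** The protectant with the smallest absolute difference in mean ln a from the reference advances, with gaps inside replicate scatter treated as ties. Radii will accompany the ranking, because enlargement also increases a.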